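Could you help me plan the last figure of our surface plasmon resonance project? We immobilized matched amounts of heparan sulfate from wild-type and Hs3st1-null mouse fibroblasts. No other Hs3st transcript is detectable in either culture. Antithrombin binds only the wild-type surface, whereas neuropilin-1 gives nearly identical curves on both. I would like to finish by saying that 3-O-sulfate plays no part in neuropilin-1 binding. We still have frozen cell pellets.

Measure the 3-O-sulfated structures in those pellets, and for now say only that binding does not need Hs3st1-dependent antithrombin sites. Antithrombin is just as selective on a chip as on a cell, and negative qPCR cannot certify what the chains contain. Your mutant surface could retain well over half of the modification. Data on this are sparse, so you need your own number.

Treat roughly four million cells per genotype with protease, spike in a carbon-13 recovery standard, isolate the chains by anion exchange, and desalt. Add several carbon-13-labeled 3-O-sulfated oligosaccharide standards before cleavage with heparin lyases I and II, and labeled disaccharides afterward. Tag with 2-aminoacridone and quantify by LC-MS/MS, making sure to include tetrasaccharides, because disaccharide profiling misses many 3-O-sulfated sites.

For each species, amount = (native area / standard area) × standard added. Check recovery and N-, 2-O- and 6-O-sulfation, then plot each 3-O-sulfated species and the total beside your sensorgrams. Any motif that persists, or that your standards do not cover, could still be binding neuropilin-1.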